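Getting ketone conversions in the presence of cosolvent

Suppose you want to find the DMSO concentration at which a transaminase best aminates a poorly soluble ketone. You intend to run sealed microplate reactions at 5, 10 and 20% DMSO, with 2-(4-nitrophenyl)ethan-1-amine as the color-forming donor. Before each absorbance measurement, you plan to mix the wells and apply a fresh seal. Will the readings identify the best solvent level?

Those readings could understate conversion, because any red precipitate on a discarded seal goes uncounted. Suspension readings are also reported to be only roughly quantitative.

Collect the solid on one seal deliberately. Cover 200 µL reactions with clear adhesive film and shake them inverted at 37 °C and 600 rpm. In aqueous buffer, this deposits a transparent layer whose absorbance at 440 nm is about linear for 0.1–1.0 mM consumed pyruvate. Include standards over that range, reacted to completion for 24 hours. Read upright through the original film, average nine spots per well, and invert again.

Next, test whether DMSO or the ketone disturbs collection, as gelling does with galactomannan. Prepare a spare plate with every solvent level, the standards and matching transaminase-free blanks. Make sure the adhesive holds. At the endpoint, remove and rinse the film, and take blank-corrected readings of film and liquid separately.

Where much more color stays in the liquid than for standards, calibrate in that solvent mixture and verify the yield chromatographically. Elsewhere, use the blank-corrected pyruvate curve. Choose the DMSO level that gives the most product.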